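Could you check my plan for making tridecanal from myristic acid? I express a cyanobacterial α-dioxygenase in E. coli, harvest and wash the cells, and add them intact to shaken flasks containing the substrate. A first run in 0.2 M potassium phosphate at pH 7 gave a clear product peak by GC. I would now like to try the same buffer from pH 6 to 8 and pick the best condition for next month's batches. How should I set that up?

Go ahead with phosphate. Buffer choice becomes a concern when an α-dioxygenase is purified and directly exposed to the solution. Phosphate and some sulfonate buffers can then suppress it and distort its pH profile, so one would start with separate acetate, Tris and glycine buffers. Your enzyme is inside intact cells. These can convert fatty acids in phosphate at this strength, probably because they regulate their internal phosphate, and an ordinary pH series will answer your question.

1. Prepare 0.2 M potassium phosphate at pH 6.0, 6.5, 7.0, 7.5 and 8.0 by blending 0.2 M monobasic and dibasic solutions. Check each at the reaction temperature.

2. Divide one fresh harvest into five portions. Wash each in its assigned buffer and resuspend them all to the same density.

3. Set up three flasks per pH. Keep the substrate concentration, additives, temperature, liquid volume and shaking speed constant, since the reaction depends on oxygen supply. Include empty-vector cells as a background control.

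4. Take several early samples and another at your intended harvest time. Mix well before sampling, because neither the fatty acid nor the aldehyde dissolves readily.

5. Extract each sample immediately, cells included, with an internal standard. Quantify tridecanal and remaining myristic acid against calibration standards.

6. Measure the final pH in each flask to confirm that it held.

7. Calculate percentage yield as 100 × moles of tridecanal formed / moles of myristic acid supplied. Plot the mean and scatter against pH, and choose the highest yield. If neighboring values are indistinguishable, work in the middle of that range.

Report the result as the best external pH for this whole-cell conversion, since it reflects uptake and cell condition as well as catalysis. That is the value you need for your batches.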